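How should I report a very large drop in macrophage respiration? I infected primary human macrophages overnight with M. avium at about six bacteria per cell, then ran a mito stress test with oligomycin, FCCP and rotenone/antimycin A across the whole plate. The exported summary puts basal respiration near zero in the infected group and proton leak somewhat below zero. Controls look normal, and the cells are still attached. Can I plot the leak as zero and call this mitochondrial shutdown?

Best answer: Don't zero it or drop those wells. Open the raw traces and look at the last readings, which the software subtracts as background. With a heavy mycobacterial load, oxygen use can climb after FCCP and then rotenone/antimycin A. Once it passes the oligomycin minimum, leak goes negative, and if it passes baseline, basal respiration does too. Your cells may really be suppressed, but this exaggerates it.

You need a rerun in which half the wells get vehicle at the FCCP step. Allow six or more wells per half for both infected and control cells, all on the same plate and schedule.

For each group separately, average the normalized minima after rotenone/antimycin A in the vehicle wells. Call that B, and calculate:

Basal respiration = last baseline rate − B

Proton leak = lowest oligomycin rate − B

An oxidative burst is the likely but unproven explanation, and the evidence is narrow, so check it in your own cells. The halves should overlap until the second injection. A higher finish in the FCCP half confirms the problem.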